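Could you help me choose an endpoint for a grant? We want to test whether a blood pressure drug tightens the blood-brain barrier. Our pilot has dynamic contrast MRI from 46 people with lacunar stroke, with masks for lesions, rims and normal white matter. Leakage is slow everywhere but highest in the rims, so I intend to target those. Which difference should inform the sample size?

First establish how much of the rim excess travels with plasma volume (vp). The Patlak slope, PS, reflects both permeability and vessel surface, so you could be powering your trial on a difference in vascular anatomy.

1. Remove cerebrospinal fluid from the masks, then estimate PS and vp from each person's region-averaged curves.
2. Tabulate vp by region. Some groups find it higher in lesions and rims and others lower, so establish your own direction.
3. Plot PS against vp, looking for overlap and roughly straight, parallel trends.
4. In R, fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, then refit without vp. Put both sets of contrasts, their confidence intervals and the vp effect in the grant.

A persisting excess supports your target without proving higher permeability. If it disappears, the vessels may still be leakier: damaged tissue can contain fewer, wider vessels with more plasma per unit wall, making adjustment misleading. Calculate sample sizes for plausible treatment effects under both estimates, and budget for a separate surface measurement if permeability itself is your endpoint.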